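A protein detained away from its site of action can seem to have no activity. Consider DAAM1, which promotes actin assembly. A drug that quickly draws freely diffusing tagged proteins to the cell membrane hardly shifts it, probably because actin filaments tether it. Briefly dissolving those filaments lets it move, and its effect at the membrane appears.

**Exercise**

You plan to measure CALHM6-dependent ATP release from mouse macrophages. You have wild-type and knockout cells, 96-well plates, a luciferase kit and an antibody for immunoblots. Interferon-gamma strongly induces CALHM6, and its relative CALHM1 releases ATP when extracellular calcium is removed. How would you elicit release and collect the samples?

**Solution**

It is tempting to induce, blot and remove calcium. Yet this borrows a quick trigger that assumes its target is within reach, just as the drug does with DAAM1. CALHM6 appears to be largely intracellular, moving to contact sites upon activation. The genotypes would look alike, and you would wrongly dismiss it.

Brief calcium removal produces no detectable CALHM6-dependent release, probably for that reason. Nothing here implicates actin, however, and the working conditions have to be learned. Seed about 50,000 resting cells per well in medium with normal calcium. Stimulate with 50 µg/ml poly(I:C) and 100 ng/ml LPS, including 1 mM ARL 67156 from the outset so that ATP survives. After three hours at 37°C without washing, assay the supernatants. Subtract each genotype's inhibitor-only value, then subtract the knockout increase from the wild-type increase.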